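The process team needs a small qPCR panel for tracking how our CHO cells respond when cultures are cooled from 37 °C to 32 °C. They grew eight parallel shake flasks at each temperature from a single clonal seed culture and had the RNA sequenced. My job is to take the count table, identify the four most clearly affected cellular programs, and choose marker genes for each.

Markers are useless if I pick the wrong programs. Sister flasks often have low dispersion, which gives abundant, changed genes outsized signal-to-noise scores and makes sample-permuting gene-set enrichment analysis (GSEA) flag spurious sets despite ample replication. So edgeR dispersions come first, followed by score boxplots for successive 1,000-gene bins of mean count. A spread that keeps fanning out above a few tens of reads sends me to preranked GSEA, ranking every expressed gene by signed score and permuting gene sets with the classic statistic. That overlooks gene correlation, so I will consult camera before ordering primers.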